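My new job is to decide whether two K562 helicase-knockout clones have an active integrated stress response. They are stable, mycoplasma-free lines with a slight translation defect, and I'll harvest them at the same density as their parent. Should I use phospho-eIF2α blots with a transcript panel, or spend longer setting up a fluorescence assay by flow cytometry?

Crowding can stress cells, but matched densities take care of that.

The defect, though, is permanent, and an unbroken challenge often registers less than a sudden one. A drug that blocks compartment acidification can spare virus yield when present throughout, yet slash it when added midway, possibly because cells compensate over time. If my clones have likewise adjusted, I could wrongly report no response.

Low, chronic activation can escape phospho-eIF2α blots, CHOP and ATF4 target transcripts alike, however well a thapsigargin control works. So I'll choose flow, and read ATF4 translation: red fluorescence controlled by its upstream open reading frames, divided by GFP from a separate, identical promoter. I'll want both clones above the parent across four days, with the ratio falling after the inhibitor ISRIB (500 nM, 24 hours) and, separately, after restoring the helicase.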